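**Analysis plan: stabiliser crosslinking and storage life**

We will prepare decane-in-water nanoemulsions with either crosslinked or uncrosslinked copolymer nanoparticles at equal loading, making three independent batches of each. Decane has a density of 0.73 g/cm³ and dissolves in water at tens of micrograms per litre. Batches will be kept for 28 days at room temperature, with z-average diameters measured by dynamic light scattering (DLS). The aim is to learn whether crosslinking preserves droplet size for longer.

The primary outcome will be the change in the volume-weighted size distribution obtained by analytical centrifugation. Comparable dodecane emulsions coarsen by Ostwald ripening over this timescale while their z-average, puzzlingly, remains almost constant. Should decane follow suit, both groups could appear stable, and a real benefit of crosslinking would be lost.

Every batch will be measured by both techniques on days 0, 14 and 28. Centrifuge runs will use 1.0% v/v droplets, 2 mm cells and 200 profiles, 10 s apart, at each of 500, 1000, 2000 and 4000 rpm. Droplet density will be set to 0.73 g/cm³. As this disregards the shell, each batch will be compared with its own starting curve.

We will overlay the curves, note shifts, tails and additional populations, and tabulate mean, standard deviation and coarse fraction. Z-average and polydispersity will be secondary outcomes. Broadening beyond replicate scatter will count as change regardless of the z-average. We will conclude that crosslinking extends storage life if the crosslinked batches coarsen less, by a margin exceeding batch-to-batch variation.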